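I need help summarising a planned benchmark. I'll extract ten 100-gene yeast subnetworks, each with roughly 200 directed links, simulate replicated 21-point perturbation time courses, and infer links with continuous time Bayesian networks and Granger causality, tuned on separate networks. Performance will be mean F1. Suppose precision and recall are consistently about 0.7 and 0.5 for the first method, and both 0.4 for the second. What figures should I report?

Let's follow the links from one network through to its score. We start with 100 genes, giving 9,900 possible directed links without self-links, of which about 200 are real. Regulators outside the subnetwork are left behind at extraction, but we simulate from the extracted network, so our answer key still matches the data. Some links will leave little trace in 21 time points, and some indirect paths will look direct. Those become misses and false calls, which recall and precision already count.

With continuous time Bayesian networks, recall of 0.5 means we recover 100 links and lose 100. Precision of 0.7 means we made about 143 calls, so 43 are false. With Granger causality, we recover 80 and lose 120, and our 200 calls include 120 false ones.

Could those hits be luck? A random call is right about 2% of the time, so 143 guesses would find about three true links and 200 would find about four. Both give an F1 near 0.02, and even calling every possible link gives only about 0.04. Chance would need to be roughly twenty times more productive to explain even the weaker method.

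Now we turn the counts into F1, which is twice precision times recall, divided by their sum. We get 0.70/1.20 for the first method and 0.32/0.80 for the second. Averaging F1 across networks can differ from calculating it from average precision and recall, but with consistent values the difference is negligible.

So we report a mean F1 of about 0.58 for continuous time Bayesian networks and 0.40 for Granger causality, an advantage of about 0.18 on these simulated networks. Alongside, we give precision and recall (0.7 and 0.5, against 0.4 and 0.4), the spread across the ten networks, and the random baseline of about 0.02.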